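A fly geneticist would naturally assume that if overproducing a protein in clock cells shifts activity between day and night, that protein regulates behaviour. The parent strains, after all, behave normally. But unrelated proteins can cause the same shift, possibly through the strain of making them, and the parents bear no such strain.

Now take RNA hairpins, used to silence genes. In fly neurons they can activate an energy-sensing enzyme even when they match no gene, possibly by engaging the silencing apparatus. Hairpin-free flies can't reveal this. Each control lacks the entire intervention, when it should lack just the interesting property.

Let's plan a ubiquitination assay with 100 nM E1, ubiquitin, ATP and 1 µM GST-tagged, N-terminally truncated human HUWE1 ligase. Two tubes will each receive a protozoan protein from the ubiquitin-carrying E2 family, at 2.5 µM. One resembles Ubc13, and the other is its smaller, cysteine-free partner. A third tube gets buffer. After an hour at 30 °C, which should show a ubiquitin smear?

Look at that buffer tube. It differs from the others by a whole protein, and proteins can influence a reaction without catalysing anything. It is our parent strain, and against it a bystander could pass for a carrier.

Expect buffer to stay clean, then, but be ready for smears in both other tubes. You couldn't deduce that from flies. It is a particular, thinly documented property of this HUWE1 construct that an unchargeable E2 variant can support a smear, and nobody knows how.

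To claim transfer by the Ubc13-like protein, you need two things. First, incubate it with E1, ubiquitin and magnesium-ATP for up to ten minutes, without partner or ligase, and find a thioester band 8.5 kDa higher that vanishes on reduction. Second, show that its folded cysteine-to-alanine mutant, also at 2.5 µM, gives no smear. Avoid serine, which can still accept ubiquitin. And if the wild type seems silent, assay it with and without its partner, and search for monoubiquitination and free chains before calling it inactive.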